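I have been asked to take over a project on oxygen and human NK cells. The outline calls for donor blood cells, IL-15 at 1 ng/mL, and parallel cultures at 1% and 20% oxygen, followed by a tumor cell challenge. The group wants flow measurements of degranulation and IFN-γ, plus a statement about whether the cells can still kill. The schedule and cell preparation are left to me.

I should challenge whole PBMCs with K562 on day 3 for flow, and save day 7 for killing and proliferation. My instinct was that a longer exposure would give a bigger deficit, but that assumes the comparator stands still. At 20% oxygen, NK cells go through divisions and make less cytokine with each round. At 1%, they mostly stay undivided and hold their output. After a week I would probably find IFN-γ favoring hypoxia and CD107a level, having missed the early drop in both. Proliferation is a plausible explanation for the cytokine result, though a weaker one for CD107a, as divided cells still degranulate well.

Would purifying the cells help? It would not, because enriched NK cells respond to K562 about equally at both oxygen levels on both days. If we switch to antibody-coated targets, I can expect less degranulation on day 3 with either preparation, without an obvious IFN-γ deficit.

The cells will stay at their assigned oxygen throughout the five-hour challenge. For every donor, I will take percent-positive NK cells and compute (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). I will plot the numerator and denominator too, so I can see which one moved.

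Before scaling up, I need a few donors sampled on both days, with a division dye loaded at seeding. If hypoxia comes out ahead on IFN-γ, I will compare matching generations and see whether its lead shrinks. Any comparison between donor groups needs that check, or faster growth could look like different oxygen sensitivity.

The statement about killing requires counting dead targets. That function is slipping by day 3 and stays low on day 7, along with granzyme B and TRAIL. With scarce cells, I can stain granzyme B as supporting evidence.

All this rests on limited data, so I trust the directions more than any magnitude, and a better day may exist. Those data involved pressurized hypoxia, which can boost degranulation, so my pilot must use our equipment. High-dose IL-15 or feeder expansion preserves more hypoxic killing and would mean working out the timing again.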